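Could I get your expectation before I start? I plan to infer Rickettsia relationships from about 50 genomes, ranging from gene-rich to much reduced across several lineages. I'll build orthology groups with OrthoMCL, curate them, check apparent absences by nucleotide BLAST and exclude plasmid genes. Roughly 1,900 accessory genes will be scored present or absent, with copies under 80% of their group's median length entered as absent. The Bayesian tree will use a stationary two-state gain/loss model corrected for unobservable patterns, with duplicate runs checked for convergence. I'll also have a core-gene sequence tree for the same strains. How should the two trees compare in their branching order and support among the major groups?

The comparison depends on whether shared absences reflect shared ancestry. Rickettsia gene content has been shaped heavily by loss, and separately shrinking lineages tend to discard many of the same dispensable genes. Your stationary model has every lineage tending toward the same proportion of genes present. It can give a reduced genome a long branch, but it cannot give that branch its own bias toward loss, so it will tend to explain parallel losses as one event in a common ancestor.

To change the tree, those coincidences need only outnumber the informative changes on a short, deep branch. As a rough illustration, two lineages that each randomly lose half of 600 dispensable genes will share 150 losses, and more if some genes are especially easy to lose. With your range of genome sizes, I expect this to matter. Curation and BLAST won't help because the absences are real, and neither convergence checks nor the correction for unobservable patterns addresses the bias.

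The 80% cutoff could add to it, since independent truncations become the same character state as complete deletion. Some groupings may shift with that threshold, but I would rank it second, because parallel deletions remain however you score fragments.

I expect the trees to agree on most close relatives and many recognized groups, but to conflict in parts of the backbone. The gene-content tree will probably pull reduced genomes together, for example drawing the typhus group toward other gene-poor lineages, while gene-rich genomes cluster through retained ancestral genes. These wrong groupings may have high posterior support, so I would favor the core tree and would not read the conflict as evidence of horizontal transfer. Check whether the displaced taxa sort by gene count, then rerun without the most reduced genomes and with truncated copies scored as present. Mapping gains and losses onto the core tree with branch-specific rates should be more informative.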